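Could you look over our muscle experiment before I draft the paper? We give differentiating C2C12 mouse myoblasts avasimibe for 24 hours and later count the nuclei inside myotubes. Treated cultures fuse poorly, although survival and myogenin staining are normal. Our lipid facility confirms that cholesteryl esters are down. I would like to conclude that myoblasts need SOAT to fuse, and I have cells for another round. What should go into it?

Your whole link between SOAT and fusion runs through avasimibe. In activated human CD4+ T cells, that drug also suppresses glucosylceramide synthase (GCS), with plasma membrane ceramide rising and hexosylceramide dropping about as far as under the GCS inhibitor D-PDMP. Ester and survival data cannot reveal this. The evidence is narrow and may not extend to myoblasts, so test it at your dose and timing.

1. Put most of your effort into scoring fusion side by side with vehicle, avasimibe, pactimibe and eliglustat. Pactimibe inhibits SOAT while sparing GCS in T cells. Use a non-toxic dose that depletes esters as much as avasimibe. Eliglustat inhibits GCS selectively. D-PDMP cannot replace it, since it can also slow growth and disturb ceramide and cholesterol handling.

2. In every arm, measure cholesteryl esters, free cholesterol, and plasma membrane hexosylceramide and ceramide. Include D-PDMP as a lipid benchmark.

3. For each independent culture, divide the treated hexosylceramide/ceramide ratio by the vehicle ratio. Membrane recovery cancels, and values consistently below one suggest reduced GCS activity, even without a ceramide rise.

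4. Assay the enzyme. Incubate 40 µg of lysate protein with 10 µM NBD-C6-ceramide and 2 mM UDP-glucose in 50 mM HEPES (pH 7.4), 25 mM KCl and 5 mM MnCl2 for 30 minutes at 37 °C. Extract the lipids, run thin-layer chromatography in chloroform/methanol/water (65:25:4), and quantify fluorescent glucosylceramide against vehicle and D-PDMP controls.

5. Interpret the fusion pattern. Your conclusion is supported if pactimibe impairs fusion without shifting sphingolipids and eliglustat leaves fusion intact. If eliglustat impairs it and pactimibe does not, GCS is the better candidate. If both do, both pathways may matter. Confirm by knockout if you can.

Until then, write that avasimibe reduces fusion, and give lower GCS activity as a possible explanation.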